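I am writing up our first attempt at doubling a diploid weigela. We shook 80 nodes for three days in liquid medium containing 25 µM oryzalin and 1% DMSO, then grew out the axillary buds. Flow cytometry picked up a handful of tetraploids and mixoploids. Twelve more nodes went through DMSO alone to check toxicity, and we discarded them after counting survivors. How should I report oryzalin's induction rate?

For now, write that polyploids were recovered after treatment and that oryzalin's contribution is unknown. Shaking with solvent can produce tetraploids and mixoploids even from the axillary buds of diploid stock. Evidence on how often is thin, but it could explain a yield of a few percent, and survival counts cannot settle that.

To get a rate, repeat the experiment this way.

1. Test untreated stock shoots for existing mixoploidy.
2. Run several oryzalin concentrations alongside an equally large drug-free group, matching DMSO, shaking, duration and subculturing.
3. Aim for at least 60 surviving controls. Finding no polyploids among n shoots gives a 95% upper limit near 3/n, so even twelve diploid readings would have told you little.
4. Screen one shoot per survivor identically in every group, counting tetraploids, mixoploids and octoploids separately.
5. Calculate tetraploids per starting node and per survivor. Report treated minus control yield with a confidence interval and Fisher's exact test, and compare mortality likewise.

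Credit oryzalin only with a clear excess over the control.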